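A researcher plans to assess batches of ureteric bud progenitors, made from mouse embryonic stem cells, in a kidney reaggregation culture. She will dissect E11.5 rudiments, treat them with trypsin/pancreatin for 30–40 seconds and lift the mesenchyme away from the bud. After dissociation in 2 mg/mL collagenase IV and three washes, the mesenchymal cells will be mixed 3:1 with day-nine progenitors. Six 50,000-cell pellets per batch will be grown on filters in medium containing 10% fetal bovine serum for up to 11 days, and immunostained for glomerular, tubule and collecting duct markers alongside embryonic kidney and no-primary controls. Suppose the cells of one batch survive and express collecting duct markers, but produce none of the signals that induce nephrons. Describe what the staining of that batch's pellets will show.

The staining depends on whether anything else in the pellet can induce the mesenchyme. The obvious candidate is embryonic bud carried through dissection, since washing would not remove those cells. At E11.5, however, the bud is a simple T that separates as a coherent epithelium after brief digestion. Widespread induction would need substantial fragments or enough stray cells to reassemble, which is unlikely after a clean separation. An occasional fragment would give a local focus of nephrons, and mesenchyme-only pellets would check for this.

The mesenchyme has also touched the bud before dissection, but that brief exposure doesn't normally sustain nephrogenesis after isolation, and serum cannot replace the inducing signal. Uninduced nephron progenitors largely die within a few days, leaving mainly stroma and the added cells.

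You should therefore see small or flattened pellets containing collecting duct marker-positive clusters, cysts or simple tubes, with essentially no glomeruli or proximal or distal nephron tubules. Residual mesenchyme may show some WT1, and the progenitors may stain for shared epithelial markers such as E-cadherin, but neither indicates nephrons. The embryonic kidney control should show the structures appropriate to its stage, and the no-primary control should show only background. The assay should correctly identify this batch as non-inducing.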